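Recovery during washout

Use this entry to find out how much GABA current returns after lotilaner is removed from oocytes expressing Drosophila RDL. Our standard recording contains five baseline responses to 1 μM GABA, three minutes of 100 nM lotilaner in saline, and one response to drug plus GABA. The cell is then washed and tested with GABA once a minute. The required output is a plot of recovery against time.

1. Accept the response to drug plus GABA as the inhibited starting level. Lotilaner can enlarge a response when it arrives with low GABA on receptors that have never encountered it. Here the cell has already spent three minutes in drug, so that concern does not apply and the usual calculation holds.

2. Measure each peak from the holding current just before it, so that changes in leak are not counted as recovery.

3. Call the last baseline peak C, the inhibited peak B, and each washout peak W. Taking all three from one oocyte removes differences in expression.

4. Calculate percent recovery as 100 × (W − B) / (C − B). This sets the blocked response to zero and full recovery to 100.

5. Run solvent-treated cells on the same schedule, because rundown can resemble persistent block.

6. Plot recovery against minutes of washing. Fit a time constant only if enough current returns to define a curve. Otherwise, report recovery at the final time point, since extrapolation would be unreliable.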